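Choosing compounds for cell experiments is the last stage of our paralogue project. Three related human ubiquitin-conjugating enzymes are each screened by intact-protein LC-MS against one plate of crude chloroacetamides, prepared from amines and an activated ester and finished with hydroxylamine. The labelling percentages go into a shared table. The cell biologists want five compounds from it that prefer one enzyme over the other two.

1. Establish that each enzyme tolerates the quench before trusting the table. Hydroxylamine can wipe out one protein's signal while sparing its closest relative, and an unreadable well entered as zero looks like selectivity.
2. To do this, give every enzyme four treatments for the whole assay period: DMSO, hydroxylamine, and an amine-free reaction with and without quenching. Inspect raw signal as well as adducts, because normalised spectra disguise a loss. No generally safe hydroxylamine concentration is known.
3. Screen any sensitive enzyme with unquenched products, as long as its unquenched blank remains largely unmodified. Otherwise, cut the ester or purify, since heavy acylation obscures real labelling.
4. Run reagent-only wells throughout, because they reveal the background from ester as steps of about 76 Da.
5. Shortlist compounds whose expected single adduct exceeds the purified parent's at matching concentration. Remove those that attach repeatedly, as this suggests indiscriminate reactivity.
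6. Rank separately for each enzyme and condition. A ratio between quenched and unquenched percentages cannot demonstrate a preference.
7. Choose the five after testing purified compounds on all three enzymes under identical conditions, followed by competitive profiling in lysate. Pure compounds need no quench, so the comparison is fair.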